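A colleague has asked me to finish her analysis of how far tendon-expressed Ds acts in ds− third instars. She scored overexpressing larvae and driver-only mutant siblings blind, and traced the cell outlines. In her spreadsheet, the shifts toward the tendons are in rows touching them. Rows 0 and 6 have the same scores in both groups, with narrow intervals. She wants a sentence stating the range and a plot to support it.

The main job is to compare each row with the driver-only siblings and read off the farthest one that moved. Here that gives a range of one cell.

I would distrust that reading if it rested on a faint change two cells out. Such changes can occur without Ds–Ft bridges, and I would then need the same construct in ft− larvae, with their own baseline, to see how much to discount. But her rows 0 and 6 have not moved, and the intervals are tight. There is no distant shift that could be inflating the range, so I will not set up more crosses for this sentence.

I will plot each larva's row scores as (anterior − posterior)/(total denticles, including sideways ones), with the difference between groups and its confidence interval. Her tracings tell me which cells really contact a tendon. Row 3 stays out of the estimate because it has a source on either side.

My sentence will say that Ds repolarised immediate neighbours with no detectable spread. The intervals will show how small an effect could have escaped us.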